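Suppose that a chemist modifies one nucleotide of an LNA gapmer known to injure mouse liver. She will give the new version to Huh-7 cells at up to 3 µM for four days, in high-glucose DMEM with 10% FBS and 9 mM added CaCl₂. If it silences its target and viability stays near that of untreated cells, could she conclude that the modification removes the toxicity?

Her claim would rest on seeing nothing happen to cells under no strain. Yet interfering with a function may have little visible effect until that function is in demand. A peptide that detaches a sodium channel from its anchor, for example, seems inert in resting sensory neurons but lowers conductance in sensitized ones, probably because they have extra surface channels to hold in place.

Here the underused function is mitochondrial ATP production, since glucose lets hepatoma cells live largely by glycolysis. Mitochondrial injury appears to contribute to gapmer toxicity, so even the unmodified parent might look mild. Knockdown would prove only uptake, and she could credit a useless modification with a cure.

She cannot yet draw her conclusion. A hepatotoxic gapmer can cause much clearer death and caspase activation when galactose replaces glucose. She should dose parent, derivative and a tolerated control for two to five days in glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂, dividing each signal by that of oligo-free cells in the same medium. If untreated cells stay healthy and only the parent kills, she has grounds to test the derivative in mice.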